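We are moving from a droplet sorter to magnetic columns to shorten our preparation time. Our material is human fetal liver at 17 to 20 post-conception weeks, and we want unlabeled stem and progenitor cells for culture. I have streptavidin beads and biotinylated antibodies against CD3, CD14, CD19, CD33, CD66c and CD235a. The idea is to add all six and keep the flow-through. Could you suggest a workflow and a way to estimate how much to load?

Leave CD66c and CD33 out for now. Both are broadly expressed on fetal liver CD34+ cells at this age, and either may label a majority. Your column could retain stem cells while delivering a flow-through that looks reassuringly clean.

1. Reserve undepleted cells from several donors. Stain each cocktail marker in its own channel, using your depletion clones, alongside a viability dye, CD34, CD38, CD45RA, CD90 and CD49f. Add CD201 and GPI-80 if you can.

2. Block Fc receptors before staining, and include adult blood mononuclear cells as a brightness reference. Draw boundaries from fluorescence-minus-one controls on fetal cells, because the largest fetal peak may itself be positive.

3. Apply asinh(x/cofactor), with a cofactor that leaves background as one peak. Build a shared UMAP from equal numbers of live singlets per sample, and check that fetal clusters include several donors.

4. Display each cocktail marker over the CD34+CD38−CD45RA− region, particularly where CD90 and CD49f coincide. Verify overlap on ordinary plots for each donor, recording intensity and percentage.

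5. For each antibody, divide marker-positive phenotypic stem cells by all phenotypic stem cells. This predicted loss decides the cocktail. Restore CD66c or CD33 only if it is negligible, and apply the same rule to any commercial kit. Bead capture does not follow a fluorescence threshold exactly, so also count stem cells before and after a small column run.

6. Calculate the load as desired cells divided by the product of target frequency within CD34+ cells, viability, CD34 purity and recovery. Use the smallest fraction you need. If that is double-negative, measure it directly, since the markers may be correlated.

If the staining seems implausibly broad, review titration and compensation or unmixing, then try another clone. The evidence for this pattern is limited and qualitative, so use your own percentages. Whether the positive cells engraft requires sorting and functional testing.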